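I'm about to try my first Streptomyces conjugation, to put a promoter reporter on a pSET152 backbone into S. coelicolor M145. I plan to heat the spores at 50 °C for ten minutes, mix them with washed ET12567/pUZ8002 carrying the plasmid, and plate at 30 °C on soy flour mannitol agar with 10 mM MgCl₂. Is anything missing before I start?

A first attempt resting on one agar and one donor can be risky, because conditions don't reliably carry over between strains. An untested isolate may grow on this agar yet give no exconjugants, and so be mistaken for one that can't accept plasmids.

That risk, however, requires a recipient in which the method is unproven. M145 is new only to you. Your agar is the established mating medium for it, and because it restricts methylated DNA, your nonmethylating donor is the right one.

Go ahead with that single combination. Incubate for 16–20 hours, then overlay with nalidixic acid and apramycin at the usual concentrations for M145. Include the ordinary plasmid-free donor control, restreak a few resistant colonies on selective agar, and confirm integration by PCR.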